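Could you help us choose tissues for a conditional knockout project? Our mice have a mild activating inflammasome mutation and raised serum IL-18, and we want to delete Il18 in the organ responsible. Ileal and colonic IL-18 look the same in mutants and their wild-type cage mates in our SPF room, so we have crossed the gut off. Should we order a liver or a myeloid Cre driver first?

Put the gut back among your candidates before ordering either. Normal microbiota induce enough intestinal IL-18 to cover a modest mutant contribution, even between cage mates. You could spend a year on crosses that omit the relevant organ.

First, rederive heterozygotes germ-free and breed homozygous and wild-type littermates, verifying sterility by culture and 16S PCR. Allow several months. Without microbes, wild-type IL-18 should nearly vanish, whereas mutant IL-18 may remain. Evidence for this is limited to one line, so verify that drop in yours.

Next, harvest serum and whole ileum and colon alongside matched SPF mice of both genotypes, which preserve any effect that needs microbes. Run the samples together, normalize tissue values to weight, and blot for mature IL-18 at 18 kDa. Calculate mutant minus wild type in each housing condition, then test whether the germ-free gap exceeds the SPF gap.

If germ-free mutants show more cleaved IL-18, include an intestinal driver in your project. Whole tissue cannot identify the producing cells, so the conditional deletions must still settle that.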